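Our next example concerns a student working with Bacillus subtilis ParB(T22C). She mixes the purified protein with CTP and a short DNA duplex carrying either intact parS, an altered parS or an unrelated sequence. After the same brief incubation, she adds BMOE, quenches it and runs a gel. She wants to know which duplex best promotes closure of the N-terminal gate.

Now, when would this gel mislead us? It would if we used it to measure chromosome loading in cells. There, much localized ParB apparently has an open gate, while hydrolysis mutants close largely without parS. But she has purified protein, and she is asking about closure itself. Under these conditions, CTP and parS give a clear T22C dimer that reports just what she wants. So go ahead as usual. Divide dimer intensity by dimer plus monomer in each lane, and compare the duplexes across replicates, using unrelated DNA as the baseline.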